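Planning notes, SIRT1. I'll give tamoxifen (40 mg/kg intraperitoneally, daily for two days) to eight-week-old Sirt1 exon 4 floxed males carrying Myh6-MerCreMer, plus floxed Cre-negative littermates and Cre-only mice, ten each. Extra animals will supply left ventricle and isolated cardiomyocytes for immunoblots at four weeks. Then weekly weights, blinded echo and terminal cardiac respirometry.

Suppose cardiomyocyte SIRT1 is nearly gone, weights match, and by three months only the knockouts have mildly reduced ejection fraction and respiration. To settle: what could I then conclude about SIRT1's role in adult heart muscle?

Let's imagine our conclusion proves wrong despite clean controls, and work backwards. Tamoxifen and the floxed allele are covered by the littermates, and Cre toxicity by the treated Cre-only mice. We need something that happens only when Cre meets the floxed allele.

One candidate is the deletion product. Removing exon 4 preserves the reading frame and can leave a shorter, catalytically inactive SIRT1, which neither control makes. To fool us, that protein would have to harm myocytes in a way that simple absence would not. That is unlikely: mice homozygous for this deletion broadly resemble nulls, and heterozygotes are largely healthy. With SIRT1 nearly gone from our myocyte blots, there is also little to act as a poison, provided our antibody recognises a retained region and we inspect just below the full-length band.

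The other place we could slip is causal order. Weakened hearts can develop poor respiration, and a terminal measurement cannot tell us which came first. Lower respiration could also reflect fewer mitochondria rather than defective ones, which citrate synthase activity would help distinguish. That limits our mechanism, but leaves the effect of the deletion intact.

So we can conclude that cardiomyocyte SIRT1 is needed to maintain fully normal systolic function and mitochondrial respiratory capacity in adult male mice under resting conditions. Its loss causes a mild impairment within three months, which is not explained by cardiac development, tamoxifen, Cre activity or body weight. We have not shown that the respiratory deficit causes the lower ejection fraction, or that these hearts will progress to failure.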